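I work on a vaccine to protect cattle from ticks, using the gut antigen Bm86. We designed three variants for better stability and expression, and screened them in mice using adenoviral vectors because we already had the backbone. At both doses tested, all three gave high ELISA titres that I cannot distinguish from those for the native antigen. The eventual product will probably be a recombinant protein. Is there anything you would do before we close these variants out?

I would compare them as proteins first. Adenovirus can be potent enough to make unequal antigens look alike. Your lower dose may simply have transduced fewer cells, each still producing plenty. That explanation is tentative, and you will need to check whether masking occurs with Bm86.

Pilot native protein at 5 µg in squalene emulsion, adjusting until titres are above background but clearly below those from the vector. Then compare all four antigens on one schedule. Start with roughly ten mice each, refining with n ≈ 16(s/log10 F)², where s is the standard deviation of log10 titres and F is the fold improvement you care about. Allow extra animals for three comparisons. Because a fixed protein dose bypasses expression in the animal, also try low-dose mRNA if genetic delivery remains an option.

Coat your plates with native Bm86 and calculate variant-to-native ratios with confidence intervals for each platform. Keep reproducible winners, verify folding with conformation-specific antibodies, and test protection in cattle. Close out a variant when the weaker format also excludes a worthwhile improvement.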